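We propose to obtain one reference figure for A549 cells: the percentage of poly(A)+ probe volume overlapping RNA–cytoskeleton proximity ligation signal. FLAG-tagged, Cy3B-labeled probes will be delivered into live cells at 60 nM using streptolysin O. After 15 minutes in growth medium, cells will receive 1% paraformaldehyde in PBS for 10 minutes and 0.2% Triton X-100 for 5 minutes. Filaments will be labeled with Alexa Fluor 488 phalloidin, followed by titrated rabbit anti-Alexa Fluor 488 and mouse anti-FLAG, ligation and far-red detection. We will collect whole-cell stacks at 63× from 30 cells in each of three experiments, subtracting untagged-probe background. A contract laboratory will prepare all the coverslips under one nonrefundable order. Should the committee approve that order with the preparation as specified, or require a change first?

Since the order cannot be refunded, I want to know whether the preparation could destroy or create the proximity being measured. The cell first meets streptolysin O, which opens pores and can disturb its cortex. It then has 15 minutes in growth medium, where calcium supports rapid resealing and the probes can bind. That is short but reasonable, and the figure will in any case describe cells loaded this way.

Next comes 1% paraformaldehyde in PBS. This would worry me for microtubules, which are labile and often need a stabilizing buffer. But the filament being detected binds phalloidin, so it is F-actin, which formaldehyde in PBS preserves well. Methanol would damage phalloidin binding, and stronger crosslinking could hinder antibody access. Could lightly fixed RNA wash away in Triton and inflate the attached fraction? Some loss is possible, but messenger RNA is coated in crosslinkable protein, fixation precedes detergent, and the extraction is brief. I see no specific reason to expect a large distortion.

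Phalloidin then binds noncovalently and must last through the washes and warm incubations. It can dissociate slowly, but it normally survives immunostaining, and its job is done once the DNA circle has formed. The antibody against Alexa Fluor 488 will quench some of that dye, which hardly matters because the measurement uses Cy3B and far-red signal. The rabbit and mouse primaries give the ligation probes distinct partners.

Actin is abundant, so some RNA will lie near it by chance, and amplified spots are much larger than the contacts they mark. Those facts would limit a claim about the fraction of molecules bound, but the proposal asks only for volume overlap. Titration and the untagged probe address nonspecific signal, while whole-cell stacks avoid favoring the actin-rich base. The remaining limit is one of naming, since phalloidin says nothing about microtubules or intermediate filaments.

I am fairly confident that the preparation suits this measurement. The committee should approve the order as specified, with the result reported as overlap with RNA and F-actin proximity signal under these conditions.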